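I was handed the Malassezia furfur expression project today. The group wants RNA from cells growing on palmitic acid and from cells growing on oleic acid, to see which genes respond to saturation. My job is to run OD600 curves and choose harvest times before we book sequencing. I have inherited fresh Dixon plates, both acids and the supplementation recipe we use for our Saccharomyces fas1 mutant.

Most people would copy the fas1 recipe, dissolve the acids in Brij-58 and harvest wherever the curve rises. But lipid-starved M. furfur does not grow that way, even on 1 mM of either acid, and using less Brij does not rescue it. Any small rise from fresh colonies could come from Dixon lipids. I might end up sequencing two starving cultures and calling them two diets.

I need 1% Tergitol NP-40, which allows efficient growth on both acids and none alone. I must check the bottle, since Nonidet P-40 is a different product.

1. I will lift colonies into water, leaving out Tween because it is itself food.
2. I will shake about 5 million cells per ml for three days at 33°C in minimal medium with no lipid or detergent. I expect roughly three quarters to survive.
3. I will warm each acid into 10% Tergitol at 10 mM, filter it, and rewarm the palmitic stock before pipetting.
4. Each well will get 120 µl of minimal medium, 15 µl of stock and 15 µl of cells. I will also inoculate Tergitol-only and Dixon wells.
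5. I will record OD600 hourly for 72 hours with shaking at 33°C, subtract the matching cell-free blanks, and look under the microscope for palmitic acid aggregates.

Before choosing times, I want clear Tergitol-only wells, recovery in Dixon within about a day, and similar growth on the two acids. If Dixon works and palmitic acid fails, I will examine the carrier first. This behavior is documented for just one M. furfur strain, so I will also run ours in Brij with and without palmitic acid.

Then I can pick a mid-exponential harvest time for each acid and confirm it at the culture volume needed for RNA.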